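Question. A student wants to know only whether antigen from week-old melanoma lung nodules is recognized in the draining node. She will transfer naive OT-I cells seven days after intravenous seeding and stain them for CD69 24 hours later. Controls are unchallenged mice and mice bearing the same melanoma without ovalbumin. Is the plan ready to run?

Model answer. CD69 is transient, but a 24-hour harvest catches it.

The design reads only the first step of a process, which misleads if completion is inferred from it. Small established nodules can activate CD8 cells that mostly never produce IFNγ, even without growth or nodal invasion, while the better day 1 response is probably an injection artifact. Since findings conflict, anyone claiming effector function should check it directly.

Her question, however, stops at recognition. The cells may well differentiate poorly afterward, but that defect spares CD69 induction and cannot change her answer. The plan is ready, and CD69 above both controls would show that the antigen is recognized.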